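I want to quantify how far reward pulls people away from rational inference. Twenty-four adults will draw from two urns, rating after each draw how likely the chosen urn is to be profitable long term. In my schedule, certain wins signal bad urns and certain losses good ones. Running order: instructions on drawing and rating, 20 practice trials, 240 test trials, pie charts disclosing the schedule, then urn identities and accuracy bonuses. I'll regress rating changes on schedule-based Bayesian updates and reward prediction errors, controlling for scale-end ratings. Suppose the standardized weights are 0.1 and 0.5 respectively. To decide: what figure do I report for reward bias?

I can't report any figure as reward bias from this running order. The 0.5 weight would show that ratings follow reward, but not that reward pulls people away from rational inference.

Could participants simply think that wins mean a good urn and losses a bad one? They have every reason to, because the pie charts appear only after all 240 test trials. Urn identities and bonuses also come last, so no earlier feedback tells them that certain wins signal bad urns. A rational person asked about long-term profit would therefore raise ratings after wins and lower them after losses. My Bayesian regressor assumes knowledge they don't have, so weights of 0.1 and 0.5 could arise with no bias at all. Controlling for scale-end ratings doesn't repair that.

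I'll move the pie charts before practice, keep them visible, and require participants to pass a comprehension check on the misleading wins and losses. The prediction error weight from that version, with its confidence interval and the Bayesian weight alongside, will be my measure of reward bias.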